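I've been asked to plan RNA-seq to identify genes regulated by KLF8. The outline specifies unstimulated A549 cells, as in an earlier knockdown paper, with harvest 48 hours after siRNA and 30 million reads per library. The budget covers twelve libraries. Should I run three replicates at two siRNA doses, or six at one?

Both designs assume that the thing I'm depleting is there, and my only ground is someone else's choice of cells. Replication sharpens whatever difference a treatment makes. If the target is missing, it sharpens the side effects.

KLF8 mRNA is in fact nearly absent from untreated A549, below half a part per million in public data. Six replicates could give me a very reproducible list of off-target changes, which I would label KLF8 targets.

So I won't book sequencing yet. I'll pull untreated controls from several unrelated RNA-seq studies per candidate line, and drop lines consistently under one part per million. Our own stock must then show KLF8 protein with a validated antibody, and a raw Ct fewer than about five cycles behind the housekeeping gene TBP. Once a line qualifies, I'll put four libraries each into a control and two independent siRNAs.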